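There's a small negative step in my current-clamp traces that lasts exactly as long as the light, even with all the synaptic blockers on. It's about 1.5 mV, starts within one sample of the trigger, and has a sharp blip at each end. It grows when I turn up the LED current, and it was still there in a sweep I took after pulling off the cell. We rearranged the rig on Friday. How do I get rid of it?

That's almost certainly electrical pickup from the LED circuit, since it is instantaneous and persists without a cell. The step suggests LED current is sharing a ground path with your recording, and the blips come from switching.

Start with whatever moved on Friday. Run the LED supply and return as a twisted pair straight to the driver, well away from the headstage and bath reference. Connect the bath only to the headstage ground, and take the cage, microscope and cable shield to one common grounding point. Check whether the LED housing now touches the microscope, and insulate the mount if so.

To confirm, put a pipette in the bath and flash with the beam completely blocked, averaging about 20 sweeps after each change. If the step persists, try an optically isolated trigger or run the driver from a battery to break any ground loop. If blocking the beam removes it, light is hitting a silver wire or pellet, so shade both electrodes and rechloride the wire. Leftover blips usually respond to grounded shielding around the LED leads or a 1 ms ramp on the command.

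For existing data, subtract an averaged off-cell trace at the same LED current and blank the edges. Record those templates before you change the wiring.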